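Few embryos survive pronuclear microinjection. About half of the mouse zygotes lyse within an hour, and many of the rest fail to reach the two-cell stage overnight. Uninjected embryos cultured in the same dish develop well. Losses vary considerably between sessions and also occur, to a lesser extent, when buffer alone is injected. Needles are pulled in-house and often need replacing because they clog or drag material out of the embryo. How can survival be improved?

The needles are the likeliest cause, since rapid lysis, dragging and losses with buffer all indicate mechanical damage. Pull clean filament capillaries on the day, aiming for a slender taper and an opening around 0.5 micrometres. Run a ramp test and check the puller filament. Avoid the nucleoli, which stick to glass, and replace any needle as soon as it drags.

Next comes excess volume or pressure, especially when tips are broken wider to clear clogs. Inject 1 to 2 picolitres, stopping at visible pronuclear swelling, and keep just enough compensation pressure to prevent backflow. Enter along the needle's axis and check for vibration.

The extra loss over buffer suggests particles or toxicity in the preparation. Spin it at full speed for 15 minutes and load only from the top. For DNA, use 1 to 2 ng/µl, free of endotoxin, in filtered 10 mM Tris with 0.1 mM EDTA at pH 7.4.

To separate these, compare puncture alone, buffer and full mix on about 20 zygotes each, repeating with commercial needles. Lysis after puncture implicates needle or technique, additional loss with buffer implicates volume or the buffer itself, and arrest with mix implicates the preparation. Keep batches on the stage under 20 minutes, and aim for 75 to 90% survival.

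If losses persist, try a brief exposure to 5 µg/ml cytochalasin B during injection, or electroporation for Cas9 ribonucleoproteins and short donors.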